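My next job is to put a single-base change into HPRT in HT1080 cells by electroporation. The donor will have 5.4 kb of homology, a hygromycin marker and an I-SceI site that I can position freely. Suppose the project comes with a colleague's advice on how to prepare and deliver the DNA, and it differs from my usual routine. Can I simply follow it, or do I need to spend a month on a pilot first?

The advice is to leave the donor circular and have the cells make I-SceI. I can rely on that without a pilot, because my locus, cell line, nuclease and delivery method are the very ones where it holds.

My habit of digesting first would cost me twice. I would get roughly a third as many resistant colonies per viable cell, and a smaller share of them would be targeted, perhaps none. The reason is unsettled, but my choice doesn't depend on it.

I do need to think about spacing, since edits close to the break often vanish. At 0.3 to 0.55 kb, only a fifth to a third of targeted clones keep them. At 1.2 kb about two thirds do, but targeting is rarer. Anywhere from about 0.5 to 1.2 kb is reasonable.

With around one targeted clone per thousand resistant colonies, I will still need junction PCR and sequencing to find mine. I'll put the site 0.8 kb from the edit and electroporate 10 micrograms of circular donor with 13 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL.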